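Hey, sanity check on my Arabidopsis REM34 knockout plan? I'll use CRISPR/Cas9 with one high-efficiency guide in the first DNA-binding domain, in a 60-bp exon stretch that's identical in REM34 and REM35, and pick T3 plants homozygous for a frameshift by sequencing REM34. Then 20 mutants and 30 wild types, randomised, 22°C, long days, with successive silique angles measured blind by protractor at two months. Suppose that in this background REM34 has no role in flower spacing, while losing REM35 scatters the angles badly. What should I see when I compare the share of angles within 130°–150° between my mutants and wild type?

Imagine you finish with a clean REM34 frameshift, well-behaved wild types and a convincing phenotype, yet reach the wrong conclusion about the gene. Randomisation and blind scoring protect the measurement, so the unchecked step would be genotyping: sequencing REM34 tells you nothing about what else Cas9 cut.

Scattered off-target mutations are one possibility, but they would need to occur at an imperfectly matched site, disrupt a gene affecting phyllotaxis and persist through your selection. That is unlikely with a reasonably chosen guide.

REM35 is a much bigger problem. With your target and its PAM inside that identical 60-bp stretch, REM35 is an equally good substrate. A guide efficient enough to give you REM34 frameshifts will probably edit it in the same plants, and most small indels in that domain will disrupt the protein. The two genes are also tandem neighbours, so mutations on the same chromosome will be inherited together. Selecting homozygous REM34 mutants will tend to make the linked REM35 lesion homozygous too, and backcrossing will hardly ever separate them. Cutting at both sites can also delete the intervening DNA. Some lines could retain functional REM35, but your screen does nothing to favour them.

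You should therefore most likely see a clearly lower share of angles within 130°–150° in your mutants than in wild type, with a broader scatter. It would look like a role for REM34 while actually coming from loss of REM35. A true REM34-only knockout would match wild type under your assumption.

I'd redesign the guide against a sequence unique to REM34, checking the other neighbouring REM genes as well. If you already have lines, sequence REM35 with gene-specific primers, check for a deletion between the sites, and phenotype only Cas9-free plants with REM35 intact.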